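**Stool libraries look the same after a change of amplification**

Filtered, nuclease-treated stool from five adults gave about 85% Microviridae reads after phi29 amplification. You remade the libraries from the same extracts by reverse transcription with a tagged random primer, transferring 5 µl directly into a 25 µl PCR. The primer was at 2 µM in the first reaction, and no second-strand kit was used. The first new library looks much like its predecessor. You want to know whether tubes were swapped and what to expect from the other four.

**Likely cause.** No swap is needed to explain this. Your protocol, sequence-independent single-primer amplification (SISPA), recovers single-stranded DNA (ssDNA) viruses without a separate second-strand step. Expect the remaining libraries to show similar or somewhat higher Microviridae shares than their phi29 partners.

The proposed mechanism is untested. Reverse transcriptase copies DNA, and ssDNA accepts primers while duplex genomes stay closed. Leftover tagged primer can then add the second tag during PCR.

**What to do.**

1. Multiply the primer concentration by the transferred volume and divide by the PCR volume. Here, 2 × 5 / 25 gives up to 0.4 µM, enough to prime.
2. Map both sets to your assemblies plus a gut virus catalog, and compare families within each donor. Repeat without Microviridae and Caudoviricetes to reveal smaller differences.
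3. Do not read agreement as proof of abundance, because both methods may favor ssDNA. Measure the leading Microviridae and some double-stranded phages by quantitative PCR on unamplified extract.

Results differ among laboratories, so confirm the pattern in your remaining pairs, particularly if anyone added a cleanup.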